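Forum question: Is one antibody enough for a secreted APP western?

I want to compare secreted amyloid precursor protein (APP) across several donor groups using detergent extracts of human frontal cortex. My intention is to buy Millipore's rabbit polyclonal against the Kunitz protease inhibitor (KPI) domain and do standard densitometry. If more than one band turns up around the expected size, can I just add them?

Best answer: Keep them separate. In that material, this antibody gives two bands, near 120 and 100 kDa. Only the upper one lines up with APP's cleaved forms, sAPPα and sAPPβ, so adding the lower one puts an unidentified protein into your result. Work through the following on one or two extracts first.

1. Separate 30 μg of protein per lane on a 7.5% SDS gel. Detect anti-KPI at 1:500 and IBL mouse anti-sAPPα at 1:100 in two fluorescence channels. Use IBL anti-sAPPβ at 1:100 on adjacent lanes, incubated separately because it shares its rabbit host with anti-KPI.

2. Look for overlap with the upper band from each IBL antibody. Check both, as sAPPα and sAPPβ do not always run together. Their lower bands belong to APP695, which has no KPI domain.

3. Report the overlapping signal as pooled KPI-containing APP. If all the KPI signal overlaps, use all of it. Give any unmatched band its own measurement, see whether adding it alters your conclusion, and publish both versions if so.

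4. Test for full-length APP, which can also carry KPI and runs in nearly the same place. Probe a separate lane for the intracellular C-terminus, which is missing from secreted forms. If the upper band reacts, quantify with the IBL antibodies instead, including both of their bands. If it stays blank while a full-length positive control reacts, treat it as mostly cleaved APP.

Cleaved APP in a tissue extract has not necessarily left the cells. The first thing to try for enriching secreted forms is a detergent-free, high-speed supernatant, followed by another C-terminal check. If you can buy only anti-KPI, list the bands individually and say nothing about secretion.

Follow-up comment: "Does anybody know why there's a second band?"

Reply: I can't give you a confirmed identity. Immature APP and the related protein APLP2 are candidates, as is a soluble APP fragment cut elsewhere. You can see that it fails to align without knowing which it is, so measure it separately and base your main comparison on the aligned band.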